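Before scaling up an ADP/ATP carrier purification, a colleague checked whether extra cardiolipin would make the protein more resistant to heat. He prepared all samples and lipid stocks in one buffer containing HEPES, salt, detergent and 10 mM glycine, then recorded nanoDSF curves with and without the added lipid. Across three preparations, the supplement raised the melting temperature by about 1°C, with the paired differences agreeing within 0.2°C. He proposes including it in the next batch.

Accept the comparison and include the cardiolipin. A one-degree shift in a sample containing glycine may catch a reviewer's eye, because 10 mM glycine or alanine can stabilize a mitochondrial carrier by roughly that much without being a substrate. That matters when the amino acid is added to the test sample, omitted from the reference, and credited with specific recognition. One then has to try it on carriers with unrelated substrates.

Here, every capillary held the same concentration of glycine. Its contribution is already in the baseline, and the only ingredient that changed was the lipid. No additional carriers are needed to answer his question.

The usual write-up will do. He should calculate Tm with extra cardiolipin minus Tm without it for each preparation, give the mean difference and its uncertainty, and confirm that the curves show clean transitions. He should also record the complete buffer recipe and the amount of lipid. The supported conclusion is that extra cardiolipin modestly improves this carrier's thermal stability in this buffer.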